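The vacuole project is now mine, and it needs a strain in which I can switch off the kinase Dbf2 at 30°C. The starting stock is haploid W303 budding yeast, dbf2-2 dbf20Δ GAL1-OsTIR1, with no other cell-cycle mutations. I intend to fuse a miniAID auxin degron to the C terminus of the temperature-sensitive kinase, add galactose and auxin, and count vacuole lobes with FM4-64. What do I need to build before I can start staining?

Most people would transform the degron cassette straight in and, if nothing grew, cut three repeats down to one. Both versions kill W303 dbf2-2 dbf20Δ cells without any induction, mainly because too little of the phosphatase Cdc14 escapes the nucleolus to drive mitotic exit.

So my first job is to introduce CDC14-TAB6-1, a dominant allele that loosens Cdc14 anchoring and restores efficient growth to the tagged cells. Then I can add 3×miniAID-kanMX, select on G418 at 25°C, and sequence both loci.

I will spot clones beside their untagged parent at 30°C on glucose and on 2% raffinose plus 1% galactose, each with and without 0.1–0.25 mM indoleacetic acid. I want clones that fail only on galactose plus auxin, where the parent must still grow.

Deregulated Cdc14 might itself alter vacuoles, so every control gets CDC14-TAB6-1 too. Induced cells can still exit mitosis and rebud, which means I should expect mixed stages. Stalled growth does not prove that the kinase is gone, so I will set the staining time from a western blot.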